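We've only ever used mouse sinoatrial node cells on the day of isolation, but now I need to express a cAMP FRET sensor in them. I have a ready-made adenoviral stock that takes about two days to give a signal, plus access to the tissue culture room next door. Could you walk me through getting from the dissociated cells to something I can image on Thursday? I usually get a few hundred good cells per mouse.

Plate and infect on Tuesday. Isolate with sterile solutions, restore calcium gradually, and settle the cells onto a small laminin-coated spot (about 20 µg/ml) in one or two glass-bottom dishes per mouse, so you can find them again. Include 20 µM (S)-nitro-blebbistatin from plating to suppress contraction and preserve shape, since in BDM these cells tend to shorten and round up by 40 hours.

After one to two hours, gently add 2 ml of M199 with 0.1 mg/ml BSA, ITS, antibiotics and the same inhibitor. Add virus at an MOI around 100, counting all cells and following your adenovirus containment rules. Incubate humidified at 37°C in 5% CO2, and change the medium gently on Wednesday.

On Thursday, wash in Tyrode's for 15 to 20 minutes, image the spindles, and finish with forskolin plus IBMX to confirm the sensor responds. Results with these inhibitors vary between labs, so check the spindle fraction across whole fields at plating and before washing. If cells round up, try para-aminoblebbistatin next time, since ordinary blebbistatin fluoresces.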